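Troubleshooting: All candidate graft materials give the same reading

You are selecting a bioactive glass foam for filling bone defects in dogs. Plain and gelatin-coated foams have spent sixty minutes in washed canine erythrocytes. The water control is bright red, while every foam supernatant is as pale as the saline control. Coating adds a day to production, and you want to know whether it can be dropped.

Repeat the assay with separate 1-hour and 24-hour tubes before dropping the gelatin. Bioactive glass continues releasing ions, so an early tie may conceal substantial, unequal damage later. Incubate saline controls, water-lysed controls and cell-free foam blanks alongside each set, since backgrounds drift overnight. After blank subtraction, percent lysis is 100 × (foam − saline)/(water − saline) within each set. Record both results and judge the coating on the later one. The evidence is thin and comes from another material, so only this run will show whether your foams diverge.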